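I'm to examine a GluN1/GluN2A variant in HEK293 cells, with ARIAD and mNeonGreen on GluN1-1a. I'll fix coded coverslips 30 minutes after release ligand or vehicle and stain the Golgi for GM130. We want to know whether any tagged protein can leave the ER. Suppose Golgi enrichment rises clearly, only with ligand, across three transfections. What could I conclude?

I'd be judging movement from how much sits at a stop along the way. That amount falls with departures as well as rising with arrivals, so it can conceal traffic. Wild-type GluN1/GluN2A can reach the surface in 60 minutes without the Golgi accumulation that GluN1/GluN3A shows, perhaps because it passes through quickly. Reports are mixed, so anyone ranking variants should check that, and use 60-minute surface staining if the curve is flat.

Could this overturn my answer? Rapid departure could shrink a rise or erase it, but it couldn't put protein in the Golgi that had never left the ER. My question is yes or no, and my supposed result is positive. I'll run the colocalization as planned and, if that rise appears, report that some tagged protein leaves the ER.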